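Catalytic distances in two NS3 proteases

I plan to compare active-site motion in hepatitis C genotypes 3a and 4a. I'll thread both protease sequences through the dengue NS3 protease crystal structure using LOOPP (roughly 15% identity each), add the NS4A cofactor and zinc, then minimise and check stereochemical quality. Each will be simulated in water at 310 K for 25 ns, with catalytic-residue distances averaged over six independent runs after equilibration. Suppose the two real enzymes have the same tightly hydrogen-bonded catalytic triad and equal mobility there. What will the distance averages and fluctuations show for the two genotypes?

If the real enzymes are alike, you might expect both simulations to show short, steady His57–Asp81 and His57–Ser139 contacts, at roughly 3 Å between donor and acceptor, with similar fluctuations.

That requires accurate starting structures, and at 15% identity you are unlikely to have them. Dengue NS3 shares the fold and the triad, but threading at this distance commonly misaligns segments and misplaces loops and side chains. It also uses a different cofactor, NS2B, and lacks the structural zinc site, so you would be adding NS4A and zinc to a scaffold not shaped for them. LOOPP's particular choices will affect these errors and may differ between the two sequences, but changing programs would leave the poor template in place.

Minimisation and stereochemical checks can give tidy geometry in a wrongly packed protein, and 25 ns is far too short to repair it. Six runs from one model all inherit its errors, so they can make an artefact look reproducible.

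The simulations will therefore probably show lengthened or broken catalytic contacts and excess motion in one or both models, quite possibly with a false genotype difference whose direction cannot be predicted. They will not reliably recover the real similarity. Rebuild both on a hepatitis C NS3/4A crystal structure, such as genotype 1b at roughly 75–85% identity, and simulate that structure alongside them as a control.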